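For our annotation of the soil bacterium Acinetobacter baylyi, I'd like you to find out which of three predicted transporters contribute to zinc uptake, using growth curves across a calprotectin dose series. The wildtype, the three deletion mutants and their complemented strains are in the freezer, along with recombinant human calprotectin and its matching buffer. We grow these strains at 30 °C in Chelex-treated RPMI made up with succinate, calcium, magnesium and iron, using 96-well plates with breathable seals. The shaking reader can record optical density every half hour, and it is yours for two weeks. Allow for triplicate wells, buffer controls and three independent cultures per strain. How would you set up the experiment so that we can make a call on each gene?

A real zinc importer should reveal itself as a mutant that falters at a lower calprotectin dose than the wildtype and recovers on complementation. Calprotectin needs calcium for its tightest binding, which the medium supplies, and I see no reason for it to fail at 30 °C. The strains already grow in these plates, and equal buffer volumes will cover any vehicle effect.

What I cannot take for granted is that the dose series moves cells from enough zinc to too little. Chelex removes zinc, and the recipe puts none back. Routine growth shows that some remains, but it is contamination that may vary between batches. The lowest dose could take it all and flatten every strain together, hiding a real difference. Including very low doses addresses that, but I should also compare everything calprotectin binds with everything the recipe restores. Manganese is bound too, and none goes back in. If it becomes limiting, the wildtype gains little from better zinc uptake, and its lead over a mutant could vanish.

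I will therefore put 25 µM manganese chloride in the assay medium and leave zinc at its residual level. That exceeds the roughly 17 µM manganese that my top dose of 400 µg/mL can hold. This approach has had mixed success elsewhere, so a three-day pilot with and without manganese will check that our strains tolerate it and whether it improves separation.

Next I will run all seven strains across buffer and five doses, in triplicate from three independent cultures, adding a zinc rescue at one inhibitory dose. A gene counts as a contributor if its mutant is more sensitive than wildtype with manganese supplied, and recovers with complementation and with zinc. An unaffected mutant gets "no contribution detected", since another transporter may compensate.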